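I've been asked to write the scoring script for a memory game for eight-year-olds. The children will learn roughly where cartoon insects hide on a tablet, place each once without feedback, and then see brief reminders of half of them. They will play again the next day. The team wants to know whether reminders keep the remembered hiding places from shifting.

Young adults mostly return nearer their own earlier answers than the targets, but I can't assume children do. Target distance alone could miss sideways shifts, even with baseline error subtracted.

I'll remove wild first guesses, match the sets on baseline error, and measure each final placement from both the child's earlier answer (drift) and the hiding place (error). Before comparing conditions, I'll pool them and compare each child's two means. If drift is clearly smaller for most children, their offsets persist and I'll make drift primary. Otherwise error stays primary. Either way, I'll report both.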